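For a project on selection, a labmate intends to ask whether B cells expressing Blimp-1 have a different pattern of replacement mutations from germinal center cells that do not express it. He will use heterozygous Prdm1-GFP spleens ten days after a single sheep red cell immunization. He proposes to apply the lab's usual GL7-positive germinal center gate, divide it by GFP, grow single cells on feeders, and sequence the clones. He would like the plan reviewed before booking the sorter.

The main change needed is to the gate. It excludes IgD-low, CD95-positive, GFP-bright cells that have little or no GL7 yet are about as mutated as germinal center cells. His comparison would therefore describe only part of the mutated reporter-expressing population. Abandoning GL7 would bring in mostly unmutated GL7-negative dim cells. Reading the two signals together is his best option, though it has not been demonstrated to improve purity or yield.

1. He should begin with B220-positive, IgD-low, CD95-positive cells at every GL7 level.

2. On a plot of GL7 against GFP, he should use wild-type germinal center cells to locate the detection threshold, then divide the positive range into dim and bright.

3. He should collect and count three fractions: GL7-positive dim, GL7-positive bright, and bright with low or negative GL7. Excluding on CD138 alone, or requiring a light or dark zone phenotype, would remove wanted cells.

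4. He should discard GL7-negative dim cells and conventional B220-intermediate, CD138-positive plasma cells, which are also largely unmutated on day 10. GL7-low dim cells should be kept apart because their mutation status is uncertain.

5. He should index-sort each cell straight into 10 μl of capture buffer for reverse transcription and PCR. Feeders would lose most of his sample, since only around a tenth of dim cells form clones and brighter GL7-positive cells almost never do.

6. He should retain in-frame heavy-chain variable sequences without premature stops and assess bases with quality scores of at least 30. Percent mutation is 100 times germline mismatches divided by bases assessed. Follicular B cells supply the background, and GFP-negative germinal center cells supply the mutated reference.

If unmutated cells contaminate the GL7-low bright fraction, he can first try tightening its plasma cell boundary using the recorded B220, CD95 and CD138 values. He should book the sort with the wider collection and compare replacement patterns using all three retained fractions.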